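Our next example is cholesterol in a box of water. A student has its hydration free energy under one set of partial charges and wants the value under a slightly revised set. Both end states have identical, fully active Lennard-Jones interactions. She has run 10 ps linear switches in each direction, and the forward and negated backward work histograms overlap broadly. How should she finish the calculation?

Recall when fast linear switching struggles. A bulky solute grows into occupied space, and water escapes too late. There, enveloping distribution sampling with negative s and a moving energy offset helps open the cavity sooner.

But look at her Lennard-Jones interactions. They never change, so the cavity exists throughout. Only the charges move, and that feedback would offer little. She should keep her linear switches, apply the Bennett acceptance ratio, and bootstrap the uncertainty. Then she subtracts the corresponding charge-change free energy in vacuum and adds the difference to her original hydration value.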